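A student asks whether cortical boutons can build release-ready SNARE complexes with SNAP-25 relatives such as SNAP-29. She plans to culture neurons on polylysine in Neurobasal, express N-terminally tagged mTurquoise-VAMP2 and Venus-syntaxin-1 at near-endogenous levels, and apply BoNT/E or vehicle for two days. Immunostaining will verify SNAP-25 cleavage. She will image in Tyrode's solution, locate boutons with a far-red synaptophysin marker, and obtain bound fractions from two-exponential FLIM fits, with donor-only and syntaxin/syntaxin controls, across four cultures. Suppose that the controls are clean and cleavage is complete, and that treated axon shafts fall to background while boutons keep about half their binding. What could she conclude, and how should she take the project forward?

The tempting reading is that SNAP-25 has gone, so a relative must be holding the remaining complexes together. Before accepting that, we need to ask what the toxin removes and what the fluorophores report.

Incomplete cleavage and nonspecific FRET are reasonably covered by her controls, and near-endogenous expression makes forced association less likely. Complexes assembled before treatment can resist the toxin, but two days allows considerable turnover, so they are unlikely to explain half the signal.

The harder problem is that BoNT/E removes only the last 26 residues of SNAP-25. The remainder stays membrane-anchored, with its first SNARE helix and much of its second. SNAREs zipper from their N-terminal ends, where her tags sit, so the fragment could support a partly assembled complex that gives FRET but cannot drive fusion. Munc18 can also hold syntaxin and VAMP2 together before SNAP-25 joins. Either state would survive with complete cleavage and clean controls, without any relative taking part.

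Do the shafts rule this out? They show that the toxin acts and that the signal can fall to background. But boutons contain docked vesicles and concentrated priming proteins, which could stabilise weak intermediates that fall apart elsewhere. Substitution and stalled assembly therefore predict the same pattern.

She can conclude that some syntaxin-VAMP2 proximity in boutons survives SNAP-25 cleavage, and I am confident that this alone establishes neither substitution nor readiness for release. I would make two additions. First, she should repeat the measurement after acute genetic removal of SNAP-25, with and without SNAP-29 depletion, imaging before the neurons deteriorate. Loss of the residual signal on removing SNAP-25 would implicate the fragment, whereas persistence that depends on SNAP-29 would support substitution. Second, she should measure sucrose-evoked release in those same conditions. Only if release also depends on SNAP-29 would she have good grounds to call its complexes release-ready.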